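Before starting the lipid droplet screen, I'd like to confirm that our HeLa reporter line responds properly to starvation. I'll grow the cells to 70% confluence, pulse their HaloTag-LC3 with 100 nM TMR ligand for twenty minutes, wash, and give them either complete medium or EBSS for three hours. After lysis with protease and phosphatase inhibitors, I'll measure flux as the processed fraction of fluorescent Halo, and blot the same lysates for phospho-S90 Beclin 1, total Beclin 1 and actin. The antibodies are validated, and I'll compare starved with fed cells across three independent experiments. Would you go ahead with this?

Your main readout is well protected against the incidental differences between fed and starved wells. Cells in EBSS stop growing, make less protein and may loosen from the dish, so they could give a weaker lysate. However, both groups are labeled before their treatments diverge, and processed Halo is expressed as a fraction of the fluorescent Halo in the same lane. Cell yield should therefore largely cancel, while reporter made during the chase remains essentially unlabeled.

The usual ambiguity of an LC3 blot, where accumulation can mean either induction or blocked degradation, is unlikely to trouble you. Ligand-bound Halo resists lysosomal proteolysis, so the free fragment records delivery and processing, and a bafilomycin arm would add little to this check. Cleavage after lysis could imitate that signal, but you have protease inhibitors present and are handling both groups alike.

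EBSS does withdraw serum factors along with amino acids, and it usually contains less glucose than the growth medium. That would matter if you wanted to attribute the response to one nutrient, but your question is whether the line responds to starvation at all. Both groups also get the same washes and a medium change, so the handling itself should not favor either.

I am less sure of the size of the phospho-S90 response than of the increase in flux, since phosphorylation is a snapshot at three hours and the Halo fragment accumulates throughout. Total Beclin 1 lets you separate phosphorylation from abundance, and the phosphatase inhibitors should preserve whatever difference exists. A modest change there would not overturn a clear processing result.

Yes, I would go ahead as written. A consistently higher processed fraction in EBSS across your three experiments is sufficient evidence that the reporter responds, and you can then start the screen.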